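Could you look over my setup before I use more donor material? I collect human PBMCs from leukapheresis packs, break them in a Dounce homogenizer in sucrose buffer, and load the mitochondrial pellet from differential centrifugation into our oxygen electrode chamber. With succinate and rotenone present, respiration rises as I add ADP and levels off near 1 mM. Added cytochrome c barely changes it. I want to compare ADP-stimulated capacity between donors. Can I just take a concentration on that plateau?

Yes, you can. The titration to distrust in PBMC work is the one used to open whole cells with digitonin. There, the dose giving the fastest respiration is excessive, and you would choose a lower one by comparing ADP-stimulated and uncoupled rates in full runs. You released your mitochondria mechanically, so ADP already reaches them and there is no detergent dose to optimize.

I would proceed as follows.

1. Use an ADP concentration comfortably on the plateau, such as 2 mM, and confirm that a further addition produces no rise.
2. Hold each preparation on ice and assay it at a consistent time after isolation.
3. Load the same amount of mitochondrial protein, add rotenone and succinate, then add ADP and record the steady rate.
4. Keep your cytochrome c check, since homogenization can damage the outer membrane.
5. Finish with antimycin A, subtract the residual rate, and normalize to protein.

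Describe the result as succinate-supported, ADP-stimulated capacity, and compare your donors on that basis.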